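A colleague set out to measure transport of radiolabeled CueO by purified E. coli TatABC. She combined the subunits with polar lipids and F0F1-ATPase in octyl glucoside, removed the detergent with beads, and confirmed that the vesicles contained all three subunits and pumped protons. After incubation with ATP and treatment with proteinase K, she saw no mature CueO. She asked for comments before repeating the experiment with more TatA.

The standard response is to adjust the proteins or change detergent, but that leaves the real gap unfilled. These vesicles lack sufficient MPIase, a glycolipid thought to bring precursors to the membrane ahead of recognition by TatC. Extra TatA helps only slightly, and octyl glucoside is compatible with activity.

She should fuse in purified E. coli MPIase. This takes liposomes containing 25% MPIase and 25% dioleoylglycerol relative to phospholipid, added so that they contribute one fifth of the total phospholipid. Three freeze-thaw-sonication cycles and extrusion through a 0.4 µm filter leave about 5% of each. Dioleoylglycerol helps hold the proton motive force but is no substitute for the glycolipid.

Her readout also needs changing. Imported CueO may keep its signal peptide, so she should report all protected CueO, cleaved or not, as a loading-corrected fraction of input.

Support for this remedy covers few substrates. She can test it on hers with a parallel fusion omitting MPIase, and confirm that any protection vanishes with an uncoupler or with detergent during digestion.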